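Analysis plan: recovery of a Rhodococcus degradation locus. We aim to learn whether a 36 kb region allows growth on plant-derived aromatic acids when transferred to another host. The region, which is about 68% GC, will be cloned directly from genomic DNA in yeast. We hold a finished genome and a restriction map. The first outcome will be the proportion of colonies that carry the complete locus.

Design. Arms of about 1 kb will flank the complete pADH1-URA3 cassette, which will be opened at a unique site in a short linker between promoter and gene. Resealed vector will then confer 5-FOA sensitivity, whereas capture will delete the cassette. Homology placed within the cassette would be restricted to about 130 bp in total and might recover nothing. Omitting the cassette would fill the screen with empty plasmids.

Procedure. Both arms will lie within the released fragment, in native order and orientation, and the boundaries will include the terminal genes' upstream regions. Spheroplasts will receive 0.1–0.2 µg linear vector and 2–4 µg digested DNA. Plates will select for the backbone marker and contain 1 mg/ml 5-FOA.

Scoring. A clone will count as complete only if left, central and right PCRs are positive and its plasmid digest matches the map. Should empty vectors predominate, we will test whether the uncut construct confers 5-FOA sensitivity.

Limitations. Support for this design is sparse and comes from Streptomyces. We will therefore assume no success rate and report raw counts.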